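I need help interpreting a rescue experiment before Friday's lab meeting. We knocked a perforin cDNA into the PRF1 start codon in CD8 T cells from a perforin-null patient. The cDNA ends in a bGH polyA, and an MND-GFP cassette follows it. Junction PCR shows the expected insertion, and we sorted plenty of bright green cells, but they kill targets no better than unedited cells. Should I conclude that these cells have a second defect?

That conclusion would blame the cells when they may never have made perforin. MND drives GFP independently and may suppress the native promoter, even beyond a polyA. This explanation has limited support, so test it.

Stain for perforin in edited, unedited and healthy cells, and compare intensities. Divide the background-corrected perforin-positive fraction by the GFP-positive fraction. If that falls far below one and junction ddPCR shows frequent integration, stop sorting and rebuild. Use cDNA lacking its stop codon, then P2A, GFP, WPRE and polyA, without any internal promoter. Confirm that perforin tracks GFP before repeating the killing assay.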